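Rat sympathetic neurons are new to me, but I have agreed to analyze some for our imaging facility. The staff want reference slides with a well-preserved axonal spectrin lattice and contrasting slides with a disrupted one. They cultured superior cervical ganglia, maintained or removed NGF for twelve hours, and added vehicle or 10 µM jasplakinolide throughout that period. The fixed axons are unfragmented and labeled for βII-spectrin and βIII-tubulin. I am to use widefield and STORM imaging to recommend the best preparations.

The 10 µM jasplakinolide is what catches my attention. In mouse dorsal root ganglion axons, it maintains the repeat in most regions yet leaves some stretches devoid of spectrin. Early NGF deprivation leaves spectrin distributed along the axon but disorganized. Ranking slides by their best stripes could therefore give the facility a reference full of holes, while averaging everything could make missing spectrin look disordered. I need separate scores for presence and order.

First, I will compare all four preparations. The gaps are known from just one system at one dose, so the slides with both NGF and drug must show whether rat sympathetic axons develop them.

Second, I will mark thin, solitary axons while viewing only tubulin, and I will not discard any for patchy spectrin. I will favor distal regions and omit the final 40 µm. There is limited evidence that healthy sensory axons are less periodic proximally, so I will compare positions on the healthy vehicle slides before fixing a zone.

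Third, I will turn both widefield channels into binary masks, reduce tubulin to continuous centerlines, align the channels, and exclude spectrin lying outside axons. Occupancy equals spectrin-positive centerline length divided by total centerline length. Background staining will set a single threshold, which I will vary to see whether the ranking holds. Tubulin must be intact and focused across every gap.

Fourth, I will place STORM localizations in 10 nm bins along each axon, autocorrelate neighboring 1,900 nm segments, and average that axon's curves. Amplitude is the peak near 190 nm minus the trough near 95 nm. I will document results both including and excluding empty segments.

Finally, I will plot amplitude against occupancy. The preserved reference should score well on both, and the disordered reference should have low amplitude with normal occupancy. A preparation with good amplitude but reduced occupancy has patchy loss and suits neither purpose.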